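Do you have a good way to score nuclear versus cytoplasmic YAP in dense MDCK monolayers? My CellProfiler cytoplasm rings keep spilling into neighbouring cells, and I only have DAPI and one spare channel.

Use a thin ring that is constrained by the neighbouring nuclei. You only need a clean sample of cytoplasm, so DAPI and YAP alone are usually enough.

1. Take a confocal plane through the middle of the nuclei, since maximum projections mix in cytoplasm above and below.
2. Segment nuclei on DAPI, using StarDist or Cellpose if they touch. Shrink them by one or two pixels for the nuclear measurement.
3. From the original nuclei, use ExpandOrShrinkObjects to make two expansions, about 0.5 and 1.5 µm. Expanding objects stop where they meet, roughly midway between nuclei.
4. Subtract the smaller from the larger with IdentifyTertiaryObjects, leaving a ring clear of nuclear blur. Discard cells with very few ring pixels, along with mitotic cells.
5. Subtract background, take the log ratio of median nuclear to median ring intensity, and summarise per well.

If your spare channel is free in addition to YAP, stain E-cadherin or β-catenin, segment cells by seeded watershed, and clip the rings to those outlines. ZO-1 is less useful because it lies above the nuclear plane.

Where there is almost no visible cytoplasm, fall back on the per-field Pearson correlation between YAP and DAPI, which needs no cell boundaries. Check either method on sparse and dense cultures, and record how many cells you exclude, since losing the most crowded ones biases the result towards nuclear YAP.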